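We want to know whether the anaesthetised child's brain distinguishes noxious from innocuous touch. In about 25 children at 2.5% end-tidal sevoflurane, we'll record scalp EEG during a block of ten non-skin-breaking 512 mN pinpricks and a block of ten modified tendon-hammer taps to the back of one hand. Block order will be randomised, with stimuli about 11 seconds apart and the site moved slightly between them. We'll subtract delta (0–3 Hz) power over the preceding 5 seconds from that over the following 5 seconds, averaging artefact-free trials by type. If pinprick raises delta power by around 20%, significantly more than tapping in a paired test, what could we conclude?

Scalp delta power reflects synchronised slow cortical activity, which is already abundant under sevoflurane. If the brain treated the two stimuli alike, subtracting the preceding five seconds would leave similar changes for both, whether zero or a shared response to contact. Spontaneous slow waves have no reason to follow pinpricks preferentially, and randomised block order keeps anaesthetic drift from favouring either stimulus.

Repetition could alter the responses through habituation or sensitisation. To create the difference, it would have to suppress tap responses or amplify pinprick responses substantially within ten trials. Stimuli 11 seconds apart are well below the rate that usually drives wind-up, and moving the site limits receptor fatigue and local sensitisation. Modest habituation, or a response lingering into the next baseline, would tend to shrink the pinprick effect. Carry-over between blocks is balanced by the randomisation, so repetition is unlikely to explain the result.

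Movement could also add low-frequency power, particularly if pinprick provoked withdrawal. It would have to occur repeatedly, reach the scalp electrodes and survive artefact rejection. Overt movement to a non-skin-breaking stimulus is unlikely at this concentration, and the tap provides a comparison for mechanical disturbance.

The result would therefore support the conclusion that the child's brain responds differently to noxious pinprick and innocuous tapping at 2.5% sevoflurane, with a larger delta increase after pinprick. Nociceptive input still influencing the cortex is the likeliest explanation. The finding would not show conscious pain or inadequate anaesthesia, and two stimulus types cannot establish that the delta rise is unique to nociception, as opposed to being graded with stimulus intensity.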